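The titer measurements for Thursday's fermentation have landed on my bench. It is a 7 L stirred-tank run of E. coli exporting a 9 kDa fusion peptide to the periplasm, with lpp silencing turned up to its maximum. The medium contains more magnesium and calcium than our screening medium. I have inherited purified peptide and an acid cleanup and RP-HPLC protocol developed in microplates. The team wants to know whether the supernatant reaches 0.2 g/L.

Peptide outside the cells is not necessarily free in solution. With Lpp this low, a tank culture sheds outer membrane vesicles, and product inside them would probably be discarded during acid cleanup. I could report nearly zero for a run that met its target. Adding standard would not warn me, since it stays outside the vesicles. Nor can I lean on the microplate validation. Our extra divalent ions might stabilize vesicles, although that is only a hypothesis.

So I will spin out the cells and keep the supernatant otherwise untouched. I will heat it in SDS buffer and load several dilutions on a 10–20% Tricine gel, with purified standards and a preinduction lane. After Coomassie staining, I will read the intact band within the linear range and divide its micrograms by the microliters of original supernatant. At target, 5 microliters would contain 1 microgram.

Densitometry is less precise, so I need replicates. HPLC takes over only if it matches at the start, middle and end of production, and I will recheck whenever medium, scale or silencing changes.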